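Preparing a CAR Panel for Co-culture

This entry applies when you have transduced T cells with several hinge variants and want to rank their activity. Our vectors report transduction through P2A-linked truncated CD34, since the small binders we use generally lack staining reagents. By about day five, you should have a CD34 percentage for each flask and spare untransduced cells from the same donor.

Run an anti-CD3ζ western on every construct before adjusting anything to CD34. One variant can stain well for the marker yet contain almost no CAR, and you could discard a good hinge as inactive.

1. Wash and lyse about five million cells per flask. Include untransduced cells to reveal background bands.
2. Load equal protein on a reducing gel and probe for cytoplasmic CD3ζ, starting at 0.2 µg/mL. This region is shared whatever the binder or hinge.
3. Detect GAPDH using another species and channel, because small CARs may overlap it.
4. Find native CD3ζ near 16 kDa, which confirms that detection worked, and then the heavier CAR band.
5. Divide unsaturated CAR intensity by GAPDH and by the CD34-positive fraction to allow for unequal transduction. This roughly measures total receptor, including any inside the cell, and has no established pass mark.
6. Equalize CD34 percentages with untransduced cells only if expression is similar. Otherwise, the ranking is confounded.
7. If a CAR is barely detectable, sequence its plasmid and try it marker-free. Plating more cells cannot restore receptor to each cell.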